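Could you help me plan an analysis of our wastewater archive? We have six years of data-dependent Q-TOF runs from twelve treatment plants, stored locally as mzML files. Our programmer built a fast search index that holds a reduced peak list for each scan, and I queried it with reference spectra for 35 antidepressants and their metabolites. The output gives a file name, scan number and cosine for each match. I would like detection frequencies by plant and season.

A score calculated from reduced peak lists cannot reflect the peaks that were discarded, including those that argue against a match. This holds for your private index just as it does for a public repository, so treat the output as a candidate list.

Begin by extracting every listed scan in full from the mzML files, setting aside unreadable ones. Align each with its unfiltered reference within 0.02 Da, using no peak twice. With intensities scaled consistently, sum the products of the paired intensities and divide by √(Σa² × Σb²), where a and b run over all reference and sample intensities. Automate this for the whole output, because occasional visual checks cannot remove errors in bulk.

Initially accept scores above 0.7 supported by three or more ions, and inspect marginal and sparse spectra. The loss for your index is unknown, so log it drug by drug.

Calculate seasonal frequencies from samples with an accepted match. Mixed wastewater spectra can fail even when the drug is present. Confirm key detections with standards run identically, looking for retention times within 0.1 minutes.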